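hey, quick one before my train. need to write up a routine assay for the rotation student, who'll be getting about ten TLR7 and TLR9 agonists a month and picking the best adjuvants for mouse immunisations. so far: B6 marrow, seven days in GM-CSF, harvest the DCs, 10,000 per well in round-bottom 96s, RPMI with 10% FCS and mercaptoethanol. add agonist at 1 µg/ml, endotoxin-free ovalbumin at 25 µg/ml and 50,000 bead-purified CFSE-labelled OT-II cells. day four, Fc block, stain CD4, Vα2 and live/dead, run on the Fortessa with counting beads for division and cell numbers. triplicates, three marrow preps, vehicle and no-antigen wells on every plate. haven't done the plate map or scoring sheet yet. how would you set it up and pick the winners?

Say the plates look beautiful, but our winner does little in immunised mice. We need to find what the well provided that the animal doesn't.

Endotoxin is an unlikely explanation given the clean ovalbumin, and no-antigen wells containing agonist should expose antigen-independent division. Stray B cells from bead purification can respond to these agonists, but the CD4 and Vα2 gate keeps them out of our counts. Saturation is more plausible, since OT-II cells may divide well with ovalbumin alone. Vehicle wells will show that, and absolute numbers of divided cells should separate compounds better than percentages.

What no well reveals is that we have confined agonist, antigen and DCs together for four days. Could something inhibitory accumulate? Activated myeloid cells make that plausible, but the specifics come only from experimental results in GM-CSF cultures. At 1 µg/ml, TLR7 and TLR9 agonists induce both nitric oxide and prostaglandin E2, which can push division below ovalbumin alone. Blocking nitric oxide by itself barely helps.

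The smallest check is a duplicate plate containing 40 µM L-NMMA plus 10 µM indomethacin from setup. If division returns, suppression was hiding the response. If it stays low, residual nitrite or prostaglandin E2 means the inhibitors need titrating, while their absence suggests another cause. Similar responses relative to vehicle on both plates mean little suppression by these pathways.

I'd make that pair routine and measure both mediators on day four. Each plate takes 66 wells: ten agonists and vehicle, with and without antigen, in triplicate. Normalise live, divided counts to that plate's ovalbumin-only wells. Rescued division alone can pick the wrong winner, so favour good rescued responses with little uninhibited suppression and low mediators. Evidence for that preference is thin, so confirm it in the mice around day eleven.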